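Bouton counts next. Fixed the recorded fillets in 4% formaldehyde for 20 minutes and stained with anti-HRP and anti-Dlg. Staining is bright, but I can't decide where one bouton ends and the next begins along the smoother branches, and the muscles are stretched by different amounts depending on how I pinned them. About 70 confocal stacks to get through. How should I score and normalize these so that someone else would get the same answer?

Count boutons by a written rule, report raw counts per NMJ as your main result, and add an automated measure that needs no bouton boundaries. Smooth branches are ambiguous for everyone, so consistency is the goal.

- Score the same terminal throughout, such as muscles 6/7 in A3, and keep segments separate.
- Define a bouton as an HRP swelling surrounded by Dlg and at least 1.5 times as wide as the adjoining neck. That cutoff is a convention, so try it on five stacks and then freeze it. A smooth stretch with no qualifying swelling adds to branch length only.
- Separate Ib from Is by the larger boutons and stronger Dlg of Ib. Tally satellites and Dlg-negative ghost boutons separately.
- Mark boutons with Cell Counter in Fiji, checking overlaps through the z-stack, and save the markers.
- Use one macro to measure HRP area within a Dlg-defined region, with the same background subtraction and thresholding method throughout. Trace branch length too.

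Stretch changes muscle dimensions and bouton spacing but not bouton number, so dividing by muscle area or branch length can add pinning noise. Still measure muscle area from low-power images, since larger muscles carry more boutons. If it differs between genotypes, include it as a covariate and see whether the conclusion holds. Flag badly stretched or torn fillets before unblinding.

Randomize the filenames, then have a colleague independently score about 15 stacks. Agreement within roughly 10%, without a consistent offset, is a reasonable target. If you miss it, review the disputed boutons together, tighten the rule and test fresh stacks. If it stays poor, make HRP area your main measure. A page of annotated borderline examples helps more than extra wording. Use the larva as the replicate.

For the next batch, relax fillets in calcium-free saline and pin them to a consistent stretch before fixing. Adding anti-Brp would give you active zone counts to compare with quantal content.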